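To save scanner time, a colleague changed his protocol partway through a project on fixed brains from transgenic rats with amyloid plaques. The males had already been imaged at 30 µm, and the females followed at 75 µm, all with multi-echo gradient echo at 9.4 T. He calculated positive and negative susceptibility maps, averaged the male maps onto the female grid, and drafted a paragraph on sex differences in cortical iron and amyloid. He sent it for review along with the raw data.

Averaging the finer maps onto a common grid is the natural first move, but it leaves each group with the bias of its original reconstruction. In fixed amyloid-bearing mouse cortex, DECOMPOSE-QSM returns higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) from coarser data. The balance shifts, where simple cancellation would shrink both. His females could therefore appear to have more iron and less amyloid without any biological difference. The evidence is limited and comes from mice, so he should measure the effect in his rats.

1. Denoise the complex data and discard noisy late echoes, keeping about 3–15 ms in both sexes.
2. Crop the male k-space to 45, 60 and 75 µm without changing the field of view. For 75 µm, keep the central 40% of each axis.
3. At every resolution, repeat phase unwrapping, background removal, inversion of each echo and decomposition. Hold kernel sizes constant in millimeters. This full rerun is the essential correction to his attempt.
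4. Use matching cortical regions without vessels or artifacts. Plot net susceptibility, PCS, |DCS| and the diamagnetic fraction, |DCS|/(|DCS|+PCS), against voxel size, and read each shift from those curves.
5. Detect plaques on DCS, and divide plaque volume by region volume to obtain loading. Report plaque means apart from regional means, since coarse images favor large plaques.
6. Confirm that PCS plus signed DCS approximates the echo-averaged susceptibility. Agreement does not validate the split, so also compare detections with manual labels and with amyloid and ferritin stains.

He can then compare the sexes at 75 µm and rewrite the paragraph around whatever difference remains. It should acknowledge that neither component is chemically specific, and that even 30 µm imaging misses small plaques and can merge neighbors.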